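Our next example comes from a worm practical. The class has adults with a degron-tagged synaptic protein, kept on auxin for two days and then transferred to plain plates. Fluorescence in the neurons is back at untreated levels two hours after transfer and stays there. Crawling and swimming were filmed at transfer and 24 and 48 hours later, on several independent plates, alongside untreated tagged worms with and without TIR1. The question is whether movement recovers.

A hasty answer would compare the final films with the first and attribute the whole difference to recovery, forgetting that the worms have aged two days. We need the controls from each day.

Should we also distrust transfer as our reference point? We would if a short pulse ended before a slow behaviour had responded, and the protein then stayed low. Under those conditions, one function can fail during washout while another improves. But look at the fluorescence. This protein is fully back in two hours, following two days of exposure. Washout adds almost nothing to the depletion, so we have no reason to commission a separate onset series. The ordinary analysis will do.

First, average the worms on each plate, separately for crawling and swimming. The independently treated plate is your replicate.

Second, compare the untreated animals with and without TIR1. That tells you whether degradation without auxin has already lowered your baseline, which you should report if it has.

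Third, at each time, divide the treated mean by the mean for untreated worms of the same age and genotype. Subtract that ratio from one, and you have the deficit.

Fourth, for each behaviour clearly impaired at transfer, divide the later deficit by the deficit at transfer and subtract the result from one. This is the fraction recovered. Zero means no improvement, and one means a return to control performance. If there was no initial deficit, just report the ratios to control.

Fifth, attach confidence intervals based on variation between plates, accounting for repeated filming. A nonsignificant difference from controls does not by itself demonstrate full recovery.

Finally, state how much of each behaviour returned and by when. You can read a shrinking deficit here as recovery. If you change the target or the exposure, check again how quickly the protein returns.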